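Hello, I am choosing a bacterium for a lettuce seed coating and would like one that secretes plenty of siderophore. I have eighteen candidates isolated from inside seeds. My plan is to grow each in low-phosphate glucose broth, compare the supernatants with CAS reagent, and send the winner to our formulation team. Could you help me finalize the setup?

Give every candidate separate glucose and succinate cultures at the same time, and a third substrate if you can afford it. Either carbon source alone can make an excellent producer appear inactive, so eliminate nobody on glucose results.

Try full phosphate on several candidates too, because reducing it can leave only about a third of the yield. If full strength gives more, keep it and dilute both supernatant and medium blank fivefold with water before adding reagent. Convert readings using matched standards, correct for dilution, and compare candidates at their individual best.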